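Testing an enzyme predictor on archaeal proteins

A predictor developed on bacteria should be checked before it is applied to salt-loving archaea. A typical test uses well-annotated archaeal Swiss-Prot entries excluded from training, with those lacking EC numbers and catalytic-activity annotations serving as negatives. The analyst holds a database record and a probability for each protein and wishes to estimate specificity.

Specificity concerns true nonenzymes, and this filter does not guarantee them. Even among detailed records, something like a tenth may show catalysis in other fields, and more may be undecidable. That proportion is poorly established across taxa, so measure it as follows.

1. Retrieve up-to-date names, families, EC and reaction annotations, Gene Ontology terms, qualifiers and cautions for the entire negative set.
2. Working without predictions, identify inhibitors, pseudoenzymes and noncatalytic subunits before interpreting names.
3. Classify each record as enzyme (explicit catalytic annotation), likely enzyme (name, family or tentative support), nonenzyme (an established noncatalytic role without catalytic evidence) or uncertain. Inspect examples and adjust the rules.
4. List the count, mean probability and positive-call rate for each class.

Higher rates in the two enzyme classes suggest that mislabeling has depressed the apparent specificity. Calculate specificity as one minus the call rate among supported nonenzymes, then repeat with uncertain records included, since the supported class may be unusually easy. Retain the pooled call rate, stating that it describes proteins lacking enzyme annotation.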